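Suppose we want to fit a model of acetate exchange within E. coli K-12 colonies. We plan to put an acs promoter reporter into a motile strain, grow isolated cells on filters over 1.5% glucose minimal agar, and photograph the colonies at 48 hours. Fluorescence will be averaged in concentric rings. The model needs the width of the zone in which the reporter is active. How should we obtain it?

Colonies on filters need not be circular, even over hard agar. One motile K-12 strain is known to give asymmetric colonies from single cells within a day, whereas its flagellin-free ΔfliC derivative gives highly symmetric ones.

Write the edge position as R(θ). If expression peaks a distance d inside the edge, it lies at r = R(θ) − d. Ring averaging mixes these positions. For a narrow band, with widths expressed as standard deviations,

observed width² ≈ true width² + Var[R(θ)].

An edge that varies by as much as the true width therefore inflates the estimate by about 40%, and the model attributes the excess to metabolism. Adding colonies leaves this bias intact.

The aim is thus to shrink Var[R(θ)], which makes ΔfliC the default parent. Since other K-12 lines may differ, first inspect about 20 colonies of yours for roundness and size at 24 and 48 hours. Keep it if they are round and alike. Otherwise, grow a matched ΔfliC strain alongside, and if it is rounder and less variable, build the reporter and every control in it.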